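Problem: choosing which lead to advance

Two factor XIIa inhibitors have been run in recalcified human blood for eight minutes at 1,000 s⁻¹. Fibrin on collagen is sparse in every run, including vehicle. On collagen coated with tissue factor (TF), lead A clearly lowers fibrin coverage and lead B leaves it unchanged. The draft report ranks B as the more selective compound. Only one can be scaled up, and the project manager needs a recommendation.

Fibrin formed on immobilised TF during short arterial-shear perfusions can remain partly dependent on factor XIIa. A selective inhibitor may therefore remove more fibrin there than on collagen, which offers little to remove. Lead A may simply be working, while B may be inactive in blood.

Suspend the ranking and make collagen/TF the efficacy surface. Set the TF coating so that vehicle fibrin develops mostly from four to eight minutes. In each donor's blood, run vehicle, both leads, corn trypsin inhibitor (CTI, 40 µg/mL at collection), inactivated factor VIIa (1 µM), and the two reference blockers combined. Subtract each treated coverage from vehicle coverage, and list the baselines alongside.

This behaviour has limited support and is not seen in every laboratory, so inspect your references first. Each should lower fibrin, and the pair should lower it further. If CTI is ineffective, change the TF level and repeat.

If A resembles CTI while B still does nothing, favour A. Establish its selectivity separately against purified thrombin and factors Xa, XIa and VIIa before scaling up.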